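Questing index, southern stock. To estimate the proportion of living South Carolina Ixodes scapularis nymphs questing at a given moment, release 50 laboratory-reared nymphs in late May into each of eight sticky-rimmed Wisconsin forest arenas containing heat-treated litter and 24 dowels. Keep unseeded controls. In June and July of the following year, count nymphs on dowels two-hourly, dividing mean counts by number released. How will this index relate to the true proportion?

The target quantity is the number of nymphs questing divided by the number alive at that moment. The index divides instead by the number released. Assuming dowel counts capture questing, it therefore equals the true proportion multiplied by the fraction still alive and in the arena. The two agree only if nearly all 50 nymphs remain.

The dates make that implausible. Counting begins some 12 to 14 months after release. These nymphs receive no blood meal, so they must spend a summer, an autumn, a Wisconsin winter and a spring on the reserves left from larval feeding. Litter and snow offer shelter, and cold slows metabolism, but the warm months drain fat, while desiccation, freezing and the sticky rim remove further animals. Losing half would already halve the index, and much heavier loss is likely. As a rough illustration, if five nymphs survive and 10% are questing, the mean count is 0.5 and the index is 1%, a tenfold underestimate. Since southern nymphs tend to stay beneath the litter anyway, such a low value could easily be mistaken for behaviour.

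Wild ticks entering the arenas could push counts upwards, but treated litter and barriers should keep them scarce, and the unseeded controls would reveal them. Those controls say nothing about deaths among released nymphs.

The index will thus fall far below the true proportion, probably lying at or near zero and largely reflecting mortality. If no nymphs survive, the true proportion is undefined. Counts should instead be made in June and July of the release year, with companion arenas searched destructively at intervals to estimate the number alive, allowing for incomplete recovery. If second-year behaviour is the real interest, many more nymphs must be released and survivors recovered immediately after counting to supply the denominator.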